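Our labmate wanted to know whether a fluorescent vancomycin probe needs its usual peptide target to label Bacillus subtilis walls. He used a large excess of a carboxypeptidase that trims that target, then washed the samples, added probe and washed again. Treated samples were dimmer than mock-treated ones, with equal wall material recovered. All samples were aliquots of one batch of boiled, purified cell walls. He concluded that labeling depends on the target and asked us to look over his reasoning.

His interpretation is sound, and he can finish with the standard analysis.

Using excess enzyme to remove a target is risky when the enzyme is overproduced in living cells and the readout passes through a sensor and reporter gene. Catalysis may disturb the whole pathway, and output can fall by roughly half for unrelated reasons while the cells look healthy. In that setting, one would also accumulate the target and look for a change in half-maximal dose that is missing for drugs with other targets. Findings on that approach are mixed, so anyone using it should check it with those control drugs.

These samples, however, are boiled, purified walls. They have no metabolism or signaling to dampen, and fluorescence comes directly from retained probe.

He should subtract the fluorescence of unlabeled walls, divide by the amount of material, and report the treated-to-mock ratio with a confidence interval from independent digestions. A ratio reliably below one supports target-dependent labeling. No extra strains are needed.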